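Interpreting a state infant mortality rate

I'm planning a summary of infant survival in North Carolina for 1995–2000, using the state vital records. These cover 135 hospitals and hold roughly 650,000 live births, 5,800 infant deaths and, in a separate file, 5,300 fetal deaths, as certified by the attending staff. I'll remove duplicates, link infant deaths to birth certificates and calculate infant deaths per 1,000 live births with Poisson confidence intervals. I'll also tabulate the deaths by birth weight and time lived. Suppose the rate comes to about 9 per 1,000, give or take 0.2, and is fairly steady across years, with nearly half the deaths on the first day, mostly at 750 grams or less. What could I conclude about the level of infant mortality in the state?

An infant death enters the vital records only if the baby was first certified as born alive. Any sign of life qualifies, at any gestation, but near the limit of viability this may be a brief heartbeat or a gasp, and the attending staff decide what to record. The same delivery can thus become an infant death in one hospital and a fetal death, excluded from the rate, in another. Linkage and removal of duplicates do not correct this, and a Poisson interval describes only chance variation in the count.

This would matter little if such births were a small share of the deaths, but here they are a large one. Nearly half of 5,800 is about 2,700 first-day deaths, so perhaps 2,000 were at 750 grams or less, contributing roughly 3 per 1,000. For illustration, certifying a quarter of those as fetal deaths would lower the rate from 8.9 to about 8.2. Certifying a tenth of the 5,300 fetal deaths as live births would raise it to about 9.7. Either shift is several times your margin of 0.2. Steadiness across years does not help, since certification habits can be steady too.

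You can conclude that registered infant mortality was about 9 per 1,000, with a large contribution from extremely small babies dying soon after delivery. You cannot assume that uniform certification would give the same figure to within 0.2, or that a gap of about 1 per 1,000 from another state or country reflects different survival.

Report the registered rate alongside one restricted to births above 750 grams, and a combined fetal and infant death rate, about 17 per 1,000 total births. Then compare, across similar hospitals, the share of fetal plus first-day deaths at 750 grams or less that were certified as live births. That will indicate how much recording practice actually varies.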